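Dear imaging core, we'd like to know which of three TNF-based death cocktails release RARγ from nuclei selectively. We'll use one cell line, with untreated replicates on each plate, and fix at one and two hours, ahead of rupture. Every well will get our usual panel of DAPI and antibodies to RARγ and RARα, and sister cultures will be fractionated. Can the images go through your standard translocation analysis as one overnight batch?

A claim of selective movement in dying cells makes us pause, because a broad release of nuclear proteins can produce the same picture. TNF plus Smac mimetic moves RARγ without RARα, whereas TNF plus cycloheximide and z-VAD moves both. Those outcomes get confused when the target is viewed alone, or its relative is checked under just one treatment. Your panel puts RARα in every well, with matching cells, labeling and timing, so the distinction will be in your data.

One standard batch is fine, and you need no extra wells. We'll return the background-subtracted cytoplasmic fraction for each receptor beside the untreated range. Read each cocktail separately, along with its fractionation, and report selectivity relative to RARα wherever RARγ alone shifts.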